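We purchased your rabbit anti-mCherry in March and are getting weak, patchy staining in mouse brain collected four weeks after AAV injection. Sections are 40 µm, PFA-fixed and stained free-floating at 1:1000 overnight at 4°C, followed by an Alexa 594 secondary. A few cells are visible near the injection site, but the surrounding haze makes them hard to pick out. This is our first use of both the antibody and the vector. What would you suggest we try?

I'd first check how much mCherry the vector is producing, since a few cells near the injection could reflect limited expression. Compare an unstained section, a no-primary control and, ideally, known mCherry-positive tissue stained alongside yours. Use a far-red secondary for this test, because Alexa 594 overlaps with native mCherry.

1. If the positive control stains well but yours stays sparse, check injection placement, titre, promoter and any Cre dependence. Four weeks is usually long enough.
2. If the haze is confined to the injected region and its projections, it may be real. Membrane fusions such as hM4Di-mCherry or ChR2-mCherry fill processes and obscure cell bodies, so try confocal imaging with NeuN.
3. If staining is patchy or only at the section surface, use 0.3% Triton throughout and incubate for 48 hours with agitation. Compare 1:500, 1:1000 and 1:2000, and limit future postfixation to overnight.
4. If haze persists without primary, block for an hour in 5% serum from the secondary's host, dilute the secondary further and wash four times for 15 minutes. Signal in several channels along the needle track suggests autofluorescence.

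If native mCherry is clear but the far-red stain remains weak with a proven secondary, send us the lot number, storage details and images so we can investigate the antibody.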